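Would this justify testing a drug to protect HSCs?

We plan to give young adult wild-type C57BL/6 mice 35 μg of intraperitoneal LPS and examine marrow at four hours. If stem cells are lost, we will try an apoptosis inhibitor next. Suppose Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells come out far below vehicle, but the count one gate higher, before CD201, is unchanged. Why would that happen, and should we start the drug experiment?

That is the expected pattern at this dose and time, and it is not enough to justify a rescue experiment. CD201 declines markedly inside the conventional HSC gate while the gate's total stays level. Your last gating step turns lower staining into a lower cell count.

The probable explanation is that the HSCs are still there and have reduced their surface CD201. It has not been excluded that some CD201⁺ HSCs leave while CD201⁻ progenitors acquire Sca-1 and fill their place in the gate. Your two counts cannot tell these apart, and neither measures cell death.

I would set up the work this way.

1. Stain LPS and vehicle marrow with the same complete panel, and record the live cell yield per femur.

2. Use Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ as the counting gate for every animal. Multiply its fraction of live cells by the yield to obtain phenotypic HSCs per femur.

3. Set a CD201 threshold with a fluorescence-minus-one control. Within the counting gate, report the positive percentage, the positive number and the intensity. The reason for this layout is that it displays both the total and the marker change, rather than any head-to-head evidence that one gate is more accurate.

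4. Resist dropping Sca-1 in favour of CD201. Although inflammation can switch Sca-1 on in progenitors, that alternative may give you the same apparent shortage.

5. If the project depends on functional loss, transplant equal femur fractions from treated and control donors with competitor marrow, and compare long-term reconstitution. Do not preselect the grafts on CD201.

With CD201⁺ counts as the endpoint, a compound that merely preserved the marker would seem to save stem cells. Record your pattern as reduced CD201 within a stable phenotypic pool, and hold the inhibitor experiment until you have independent evidence of loss.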